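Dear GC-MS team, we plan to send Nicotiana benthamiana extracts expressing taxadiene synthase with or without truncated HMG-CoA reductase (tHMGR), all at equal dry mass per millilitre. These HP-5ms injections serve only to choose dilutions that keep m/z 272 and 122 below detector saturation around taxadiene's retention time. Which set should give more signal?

Unequal loading won't confuse things, since you match dry mass. Reading one position in a mixture can lump substances together, as when folded, intact DNA runs with cut strands on a gel and inflates apparent cleavage. Here HMGR, especially tHMGR, raises a nearly coeluting native compound sharing m/z 272, 257, 122 and 107. It mimics extra taxadiene, unless exposed by ions 218, 203, 175 and 147 or by leaves lacking the synthase.

That error requires assigning the signal to a compound, however, and you are asking only about detector load. Ions from either source count towards saturation. Expect the tHMGR set to read higher, possibly severalfold. Inject a dilution series, starting with the weakest, and choose a dilution that keeps the tallest signal comfortably on scale.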